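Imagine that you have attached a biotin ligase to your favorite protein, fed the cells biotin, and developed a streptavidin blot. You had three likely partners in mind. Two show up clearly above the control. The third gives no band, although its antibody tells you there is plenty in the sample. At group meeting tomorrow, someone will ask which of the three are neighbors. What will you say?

Say that two are supported and one is still open. Being close is not enough, because a protein must also take the label. In Dictyostelium, γ-tubulin hardly does, even when fused to a ligase that strongly marks the surrounding scaffolds. That is one qualitative example, so test your own case. Put the ligase on the third protein and repeat the controlled blot. Does your original bait light up while the new bait and its untagged copy stay dim? Then you have evidence for a neighbor that is probably a poor substrate.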